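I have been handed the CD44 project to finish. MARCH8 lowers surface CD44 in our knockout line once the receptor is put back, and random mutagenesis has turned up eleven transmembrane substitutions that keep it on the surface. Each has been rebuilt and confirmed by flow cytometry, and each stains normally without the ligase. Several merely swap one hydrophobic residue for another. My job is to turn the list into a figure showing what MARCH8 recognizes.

Every construct here changes one residue in an otherwise native helix, so each removes a side chain and introduces one. I cannot tell which caused resistance. Even a conservative newcomer could disturb a helix that MARCH8 only needs to tolerate, and that would replicate perfectly.

So I first need CD44 with its entire hydrophobic stretch changed to the same number of valines. I will keep the boundary anchors, juxtamembrane regions and tail lysines, and check for comparable surface expression, without which the test tells me nothing.

From geometric mean staining with ligase (P), without it (M) and in CD44-negative cells (B), I will calculate susceptibility as 1 − (log P − log B)/(log M − log B). Wild type and a resistant tail truncation will be my references.

If the construct responds like wild type, the replaced side chains are dispensable and our hits probably interfere. I would then try polyleucine to cover any native valines, and scan both flanks. If it resists, I will add candidate residues back. For now, my legend can say only that these substitutions are incompatible with downregulation.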